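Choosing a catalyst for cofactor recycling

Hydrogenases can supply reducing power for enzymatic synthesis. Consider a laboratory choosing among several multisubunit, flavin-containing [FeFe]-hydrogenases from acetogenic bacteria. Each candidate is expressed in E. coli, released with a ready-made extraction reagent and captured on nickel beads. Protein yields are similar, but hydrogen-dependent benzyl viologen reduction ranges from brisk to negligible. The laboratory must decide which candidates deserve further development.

Such a ranking may reflect survival during extraction as much as catalytic ability. Some hydrogenases tolerate detergent cocktails, whereas a susceptible complex can lose nearly all its activity and still bind the beads. How widespread this sensitivity is remains unknown, so weak candidates should be extracted again before rejection.

Use pulsed sonication below 10 °C in 50 mM Tris-HCl (pH 7.5) with 150 mM NaCl, 25 mM imidazole, 1 mM DTT, 2 mM FMN, lysozyme and DNase I. Include the additives, since they may account for part of the benefit. Aeration is manageable with nitrogen-saturated solutions, a submerged tip and argon over the sample. Clarify in sealed tubes, purify promptly and rank the candidates again by activity per milligram.

If throughput demands chemical lysis, validate it for each enzyme against sonication, using a shared pellet and the same additives. Where the beads tolerate it, compare buffers with and without fresh dithionite, which reportedly slows inactivation of certain hydrogenases. Finally, test promising candidates with the intended cofactor, because dye reduction does not establish that reaction.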